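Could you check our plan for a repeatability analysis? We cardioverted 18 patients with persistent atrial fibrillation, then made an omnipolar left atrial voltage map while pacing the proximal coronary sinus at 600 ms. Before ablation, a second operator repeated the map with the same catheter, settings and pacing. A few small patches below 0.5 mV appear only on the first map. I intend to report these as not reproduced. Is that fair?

Yes, go ahead. A missing patch would be ambiguous if the first map had been made during fibrillation, because tissue that loses voltage at fast rates can look normal when paced slowly. That comparison needs an additional map at 250 ms. Both your maps were paced at 600 ms, so rate cannot explain their disagreement.

Check that sampling density is similar, pair points within 3 mm along the surface, and apply the same cutoff. Divide the matched patches by all patches on the first map, and report the remainder as not reproduced.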